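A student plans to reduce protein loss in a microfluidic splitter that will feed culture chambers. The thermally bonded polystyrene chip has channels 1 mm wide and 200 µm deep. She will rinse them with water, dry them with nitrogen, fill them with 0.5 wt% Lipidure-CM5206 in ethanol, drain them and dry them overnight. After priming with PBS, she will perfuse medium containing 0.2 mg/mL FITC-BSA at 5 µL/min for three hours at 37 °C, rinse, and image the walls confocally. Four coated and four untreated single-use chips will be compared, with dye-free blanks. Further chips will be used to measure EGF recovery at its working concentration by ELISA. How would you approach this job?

The coating step raises the first question, since solvents can craze stressed plastic or weaken a joint. Polystyrene generally tolerates brief contact with ethanol, however, and a thermal bond contains no adhesive to dissolve. Blockage is also unlikely. Even if a full channel of 0.5 wt% solution dried in place, the film would average roughly 0.3 µm against a depth of 200 µm. Overnight drying should clear the ethanol from drained channels, and PBS priming hydrates the phosphorylcholine surface.

Perfusion is gentle, with a wall shear rate of roughly 12 per second, so it is unlikely to strip a water-insoluble film. The run supplies about 180 µg of labelled albumin, whereas a monolayer holds roughly a few tenths of a microgram per square centimetre. Coated and untreated walls will therefore see essentially the same concentration.

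Fluorescence may not track adsorbed mass identically on the two surfaces. Fluorescein can be quenched in a crowded layer on bare polystyrene, but that would tend to understate the benefit of coating. Its pH sensitivity should affect both groups similarly after the same rinse, and the dye-free blanks account for background from the materials. Rinsing removes loosely held protein, so the images are a comparison of firmly retained albumin.

The most consequential risk would be treating albumin as a stand-in for a dilute growth factor. Labelled BSA differs from EGF in size and surface affinity, and a loss that is trivial at 0.2 mg/mL could be substantial at nanograms per millilitre. The plan already addresses this by measuring EGF recovery at its working concentration, using separate chips that the imaging experiment has not blocked with albumin.

The student should go ahead as planned. It is fairly likely to give a trustworthy comparison, with the EGF measurement showing whether the coating improves delivery to the chambers.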